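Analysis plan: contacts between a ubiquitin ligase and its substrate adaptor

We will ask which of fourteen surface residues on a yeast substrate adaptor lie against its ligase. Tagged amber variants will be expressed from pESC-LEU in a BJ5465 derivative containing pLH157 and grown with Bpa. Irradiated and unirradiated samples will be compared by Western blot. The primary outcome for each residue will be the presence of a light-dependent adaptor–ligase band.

A cross-link band requires Bpa incorporation as well as contact, and in budding yeast the leucine tRNA gene adjoining LEU2 in pESC-LEU greatly reduces that incorporation. Scoring blank lanes from the stock vector would therefore risk missing real contacts. Our grounds are accumulated bench practice rather than a documented comparison. Before mutagenesis, we will inactivate the gene by excising the HpaI–SfoI segment, religating the blunt ends and sequencing the junction. All fourteen variants will be built on this backbone, and only samples from those constructs will enter the contact analysis.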